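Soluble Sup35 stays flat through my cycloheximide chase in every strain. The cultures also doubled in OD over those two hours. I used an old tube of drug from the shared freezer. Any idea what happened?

The cycloheximide almost certainly wasn't working. A doubling in two hours is close to normal growth, so translation continued and kept soluble Sup35 at its steady level. The tube may have degraded or been more dilute than labeled.

- Make a fresh 10 mg/mL stock in ethanol, store aliquots at -20°C, and use it at 100 µg/mL.
- Before repeating the chase, follow OD for two hours with fresh drug, old drug and solvent alone. Working drug allows only a small initial rise.
- If fresh drug also fails, check your dilution and whether the strains carry a resistance allele such as cyh2, using a known sensitive strain for comparison.

These blots can't tell you about disaggregation. On the repeat, soluble Sup35 may well fall in [PSI+] cells as monomer joins aggregates.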